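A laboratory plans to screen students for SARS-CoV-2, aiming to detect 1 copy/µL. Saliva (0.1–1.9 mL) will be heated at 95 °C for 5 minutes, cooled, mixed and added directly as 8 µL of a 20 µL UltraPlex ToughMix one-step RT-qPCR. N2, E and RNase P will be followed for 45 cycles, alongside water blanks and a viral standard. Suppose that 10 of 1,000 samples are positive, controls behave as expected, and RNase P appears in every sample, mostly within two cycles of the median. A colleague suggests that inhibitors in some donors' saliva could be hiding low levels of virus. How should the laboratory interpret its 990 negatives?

Your colleague's mechanism is reasonable, since saliva makes up 40% of the reaction and 1 copy/µL supplies only about eight copies. But you have evidence on its size. Strong inhibition in an appreciable share of donors should produce RNase P failures or a substantial tail of late values. Instead, every sample amplified, mostly within two cycles of the median, and that spread includes natural differences in cell content. Eight copies should appear roughly in the mid-thirties, so even attributing a full two-cycle delay to inhibitors leaves room within 45 cycles.

RNase P does have a blind spot. It is abundant, and the usual assay detects genomic DNA, so it can miss RNA degradation or impaired reverse transcription. Heating reduces those problems, the mix is designed to tolerate inhibitors, and two viral targets give two chances of detection. Even halving the usable template leaves about four copies per target, with only about a 2% chance of none for a given target. A tenfold loss would matter near your limit, but nothing here suggests one. Viral loads also span many orders of magnitude, so a miss requires both an unusually troublesome sample and a low load.

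I would report the 990 as "SARS-CoV-2 RNA not detected," without extracting or retesting them wholesale. Inhibition is unlikely to be hiding a meaningful number of positives. Repeat or recollect any individual sample with markedly late RNase P, and keep the usual qualification that very early or very low-level infection can be missed. Quote 1 copy/µL as a demonstrated limit only if it has been verified in spiked saliva taken through your heating step.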